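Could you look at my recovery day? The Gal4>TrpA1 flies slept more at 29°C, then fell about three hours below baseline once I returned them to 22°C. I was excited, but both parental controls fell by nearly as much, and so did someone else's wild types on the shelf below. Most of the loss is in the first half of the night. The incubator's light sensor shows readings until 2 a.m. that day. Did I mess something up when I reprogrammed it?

Probably, yes: it looks as though the lights stayed on until 2 a.m. That would suppress early night sleep in every genotype, including the wild types below. Some change after heat is normal, but the sensor and timing point to the light program.

1. Compare the light trace with a baseline day and check that the sensor's clock is right. If sleep resumes just as the readings stop, that largely settles it.

2. Look for a shifted lights-off time, an AM/PM slip or a temperature step that carries its own light setting. Confirm that the temperature really returned to 22°C.

3. Check the heat day's trace. If its lighting was normal and the sleep gain exceeded both controls, that result stands.

4. Dry run the corrected program with a logger, then repeat with fresh flies, using two baseline days, one at 29°C and two for recovery. If the program is sound, look for an opened door or a manual override.

I wouldn't interpret this recovery night, even after subtracting controls, because light could mask a real difference. Later days are suspect too, since evening light delays the clock. A true negative rebound should show up in the repeat as a drop beyond both controls. If you get one, check whether the gain and the drop each survive tsh-Gal80 before calling it homeostatic, since nerve cord cells in a driver may cause a drop of their own. Do tell the owner of the wild types about the lights, as their data are affected too.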